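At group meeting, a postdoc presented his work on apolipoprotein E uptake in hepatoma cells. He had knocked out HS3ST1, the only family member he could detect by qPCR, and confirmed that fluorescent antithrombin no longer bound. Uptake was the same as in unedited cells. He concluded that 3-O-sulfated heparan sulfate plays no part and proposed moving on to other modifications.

He has ruled out too much. Such cells can keep most of their 3-O-sulfated heparan sulfate, because antithrombin recognizes only certain motifs and negative qPCR does not establish that products are absent. Apolipoprotein E could be using whatever remains. He should write, "Uptake does not require HS3ST1-dependent, antithrombin-binding sites; other 3-O-sulfated structures remain untested." To find out what he actually removed, he should quantify several 3-O-sulfated tetrasaccharides in heparin lyase digests of both genotypes by LC-MS/MS with carbon-13 standards, then restrict his conclusion to those that disappeared.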